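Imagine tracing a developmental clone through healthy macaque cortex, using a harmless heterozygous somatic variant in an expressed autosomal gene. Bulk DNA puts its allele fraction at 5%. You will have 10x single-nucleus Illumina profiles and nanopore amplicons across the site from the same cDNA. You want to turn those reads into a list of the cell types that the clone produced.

Start with the chromosomes. If 5% of copies are variant, about 10% of diploid nuclei belong to the clone. Sequencing then samples their transcripts. When both alleles are expressed equally, one UMI misses the variant half the time, two miss it a quarter of the time, and n miss it with probability 0.5^n.

Among genotyped nuclei, the mutant share should thus be near 2 × 0.05 × mean(1 − 0.5^n). That is 5% with one UMI each and 7.5% with two.

A consensus of barcode-matched reads is not bound by this arithmetic. It can overshoot severalfold in some human cortical malformations, which is reason to check it in macaque.

Genotype once using barcode matches, and again requiring each UMI to be present in that gene's Illumina reads. Calculate the expectation for each set. If either overshoots severalfold, try stiffer read and UMI cutoffs first. If the stricter set overshoots, also repeat the bulk measurement and process verified variant-free tissue.

Build your list from the stricter calls, leaving thinly covered types open, and check DNA before striking off a surprising member such as microglia.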